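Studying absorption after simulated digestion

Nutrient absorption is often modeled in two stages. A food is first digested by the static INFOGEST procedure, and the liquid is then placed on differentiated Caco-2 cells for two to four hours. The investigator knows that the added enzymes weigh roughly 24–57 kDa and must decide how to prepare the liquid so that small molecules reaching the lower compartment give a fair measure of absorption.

Enzyme size suggests a 10 kDa filter, yet that filtrate can sharply reduce transepithelial electrical resistance (TEER) at 1:10 despite normal MTT viability. Leakage then masquerades as absorption. Instead, clarify the digest, ultrafilter at 3 kDa, and dilute 1:10 in serum-free, phenol red-free DMEM. Tolerance of 1:5 depends on the food.

Because findings differ among laboratories, verify each food at each exposure time. TEER after exposure divided by TEER before must reach 80% of the same ratio in medium-only wells, and viability must reach 80% of control. Otherwise, dilute further.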